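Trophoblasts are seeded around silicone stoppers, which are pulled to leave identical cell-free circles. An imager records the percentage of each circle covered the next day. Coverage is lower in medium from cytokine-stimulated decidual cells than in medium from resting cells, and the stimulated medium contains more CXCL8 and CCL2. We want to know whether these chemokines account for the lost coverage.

Titrate neutralizing antibodies to remove only the excess chemokine. To see why, suppose coverage peaks near the resting concentration C and falls on either side. Stimulated medium contains a higher concentration T. Blocking a fraction f leaves T(1 − f), and setting this equal to C gives f = 1 − C/T. A fivefold rise therefore suggests blocking four fifths. Saturation pushes f toward one, carrying cells past the peak, so coverage stays poor even if the excess caused the defect.

This fraction is an untested guide and does not convert to an antibody dose. Find the dose in the stopper assay, using steps of twofold or less, with the antibodies alone and combined. Run every dose in both media, alongside isotype matched for total IgG.

The antibody's gain is stimulated coverage with antibody minus stimulated coverage with isotype. The deficit is resting minus stimulated coverage, both with isotype. Choose the lowest dose for which gain divided by deficit approaches one without reducing resting coverage, and confirm it on fresh batches.

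The assumed peak rests on thin evidence, so test it by adding graded recombinant chemokines to resting medium.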